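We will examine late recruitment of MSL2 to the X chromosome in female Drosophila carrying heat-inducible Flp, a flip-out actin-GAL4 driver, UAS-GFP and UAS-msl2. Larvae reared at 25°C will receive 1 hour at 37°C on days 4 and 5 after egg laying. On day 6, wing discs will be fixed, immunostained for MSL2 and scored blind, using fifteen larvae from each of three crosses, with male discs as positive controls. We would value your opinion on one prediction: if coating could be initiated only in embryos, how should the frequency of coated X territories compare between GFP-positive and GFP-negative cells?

Let's follow one female cell. Sex-lethal blocks its endogenous MSL2, so it passes through embryogenesis uncoated. Larval heat shock then switches on GAL4, GFP and transgenic MSL2. If initiation is possible only in embryos, that protein arrives too late.

Could Flp leak early and give us coated green cells anyway? It could, but to change the comparison, embryonic flips would have to supply a substantial share of those cells. Leak at 25°C is usually occasional, while two hour-long shocks should flip many cells. An embryonic event would also leave a conspicuously large clone, and unshocked siblings would show us how often that happens. GAL4-independent leak from UAS-msl2 is probably too weak, and would affect both populations.

We therefore predict essentially no coated X territories in either GFP-positive or GFP-negative cells, with male discs clearly coated. Green cells may show diffuse MSL2, which we shouldn't score as coating. Widespread territories in small green clones would refute the embryo-only model. To interpret a negative, we should confirm that MSL2 is made, using a construct without the Sex-lethal-responsive UTRs. We should also watch staging, since many larvae will be pupariating by day 6.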